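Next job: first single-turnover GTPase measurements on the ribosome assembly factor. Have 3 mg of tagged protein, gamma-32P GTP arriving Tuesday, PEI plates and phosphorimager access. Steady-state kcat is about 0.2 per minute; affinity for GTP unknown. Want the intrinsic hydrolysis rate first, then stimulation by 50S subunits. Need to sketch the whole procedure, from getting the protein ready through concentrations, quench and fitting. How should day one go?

Day one should establish the intrinsic rate and the enzyme concentration that saturates it. Beforehand, I'll gel filter about 1 mg and check A260/A280. If nucleotide remains, I'll try EDTA treatment and desalting on a portion, then restore magnesium.

I'll work at 25 °C in 50 mM HEPES pH 7.5, 100 mM KCl, 10 mM MgCl2 and 1 mM DTT, since several assembly GTPases need potassium. Reactions will be 30 µL with 1, 3, 10 and 30 µM protein, started with about 10 nM labeled GTP, alongside a protein-free control.

At saturation, the half-life should be 3.5 minutes or less, so I'll pilot one reaction, sampling at 0.25, 0.5, 1, 2, 4, 8, 15 and 30 minutes. Each 2 µL goes into 8 µL of cold 1 M formic acid. I'll spot 1 µL on PEI plates prerun in water, develop in 0.75 M potassium phosphate pH 3.5, dry and image.

Fitting the phosphate fraction to a single exponential with a floating endpoint gives each rate, and a hyperbola against protein concentration gives the maximum and K½. A maximum well above kcat suggests limiting GDP release or partly inactive protein. A catalytic mutant will later exclude contaminating activity.

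Day two adds 0.1 to 2 µM 50S, with subunit-only controls and matched factor-only reactions. Anything finished within 15 seconds needs cooling or quench flow.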